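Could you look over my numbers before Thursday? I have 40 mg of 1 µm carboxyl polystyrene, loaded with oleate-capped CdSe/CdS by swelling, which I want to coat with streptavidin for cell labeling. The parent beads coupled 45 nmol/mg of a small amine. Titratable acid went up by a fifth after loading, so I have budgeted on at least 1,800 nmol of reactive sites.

You may have nearer 600 nmol, though that is only a rough guess. These dots concentrate at the surface and seem to mask carboxyls, even as their ligands raise the acid count. Replace the borrowed figure before committing streptavidin. Activate duplicate 5 mg samples of loaded and parent beads with EDC/sulfo-NHS, then saturate overnight with the cleavable reporter N-APPA. After washing, add TCEP, remove the beads, and quantify the freed 2-thiopyridone at 343 nm (ε = 8,000 M⁻¹cm⁻¹). Each molecule represents one usable site. Streptavidin will fit on fewer, so try several protein inputs.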